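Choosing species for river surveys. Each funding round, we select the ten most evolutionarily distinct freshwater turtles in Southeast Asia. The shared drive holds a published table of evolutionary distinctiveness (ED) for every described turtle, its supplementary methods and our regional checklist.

1. Flag scores imputed for species absent from the tree, because these can mislead even when tree-derived scores hold up.
2. Identify the method. Genus or family means run roughly 40% high, sharing relatives' ED runs a third to a half low, and hybrids can err despite averaging well.
3. Rank by median ED recalculated across complete dated turtle trees, so that scores are comparable. Otherwise, require independent evidence, such as divergence dates, before admitting or rejecting flagged species.
4. Compare old and new values, because findings vary between labs.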